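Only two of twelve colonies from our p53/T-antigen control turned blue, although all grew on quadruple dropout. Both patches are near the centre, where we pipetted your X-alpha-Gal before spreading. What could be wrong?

The X-alpha-Gal most likely soaked in where you pipetted it, leaving too little across the rest of the plate. Growth of all twelve colonies on quadruple dropout shows that the interaction is activating HIS3 and ADE2, and the two blue patches show that the substrate works.

To confirm this, repatch the two blue colonies and several white ones on an evenly coated plate, with the blue ones at the edge. For a 10 cm plate, use 100 µl of 4 mg/ml X-alpha-Gal in DMF, add it as several drops across the surface, and spread immediately with glass beads. Let it dry for about 15 minutes before patching. All should turn blue within two to four days at 30 °C.

For your real experiments, it is more reliable to pour the substrate into the agar. Cool the medium to about 55 °C, add 2 ml of 20 mg/ml stock per litre, and mix well. Keep the plates dark at 4 °C and the stock dark at -20 °C.

If the same colonies stay white wherever you put them, make fresh control transformants. Also retest any experimental colonies that you scored as white on plates spread the original way, since they could be missed positives.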